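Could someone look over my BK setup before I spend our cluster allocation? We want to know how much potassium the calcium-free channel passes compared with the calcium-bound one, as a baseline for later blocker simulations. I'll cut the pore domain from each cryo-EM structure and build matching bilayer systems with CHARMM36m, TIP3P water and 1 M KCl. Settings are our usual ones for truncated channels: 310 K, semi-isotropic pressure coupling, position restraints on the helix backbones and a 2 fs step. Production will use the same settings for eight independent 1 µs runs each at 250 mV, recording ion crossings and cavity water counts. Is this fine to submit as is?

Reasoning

The force field, temperature and time step are conventional. The 1 M KCl and 250 mV increase crossing counts, although the field can also encourage water into a hydrophobic cavity. Fixed-charge models often underestimate potassium conductance, so the comparison will be more trustworthy than either absolute value. Eight microseconds per state should reveal a large difference.

The backbone restraints need more thought. Their purpose is to replace the support lost when the voltage sensors and gating ring are removed, but they also fix the cavity's shape. That would matter little in a channel closed by a tight helix bundle. Calcium-free BK, however, has a cryo-EM pore wide enough for hydrated potassium. Its closure is thought to depend on water leaving the hydrophobic cavity, possibly helped by lipid tails entering between the helices. Both processes can be sensitive to small helix movements, which these restraints suppress.

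The calcium-free pore could therefore stay wet and conduct because it is being held at its starting coordinates. All eight replicas would share that bias, and the water counts would show hydration without identifying its cause. Removing every restraint is also risky, since the isolated pores could drift away from their intended states.

An inflated calcium-free current is a substantial risk, though not a certainty, so the full job should wait for a small pilot. Run a few replicas of each state for several hundred nanoseconds, comparing the present restraints with restraints confined to the cut ends, leaving the cavity-lining S6 segments free. If the freed calcium-free cavity dries while the calcium-bound one stays wet, use that scheme for both production sets. If both remain wet, the calcium-free current should not yet serve as a closed-state baseline for blockers.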